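Hold an uncertain part of a model still, and its error moves into the parts being fitted. A biochemist counting radicals by absorbance may assume that their spectrum never changes. If a partner protein weakens that absorbance, the fit can respond only by reporting fewer radicals.

A neuroscientist may instead stipulate that a brain scan contains only a few networks. The resulting connections are denser and vary more between people, probably because unrelated signals get merged. Both estimates depend on something that was never allowed to vary.

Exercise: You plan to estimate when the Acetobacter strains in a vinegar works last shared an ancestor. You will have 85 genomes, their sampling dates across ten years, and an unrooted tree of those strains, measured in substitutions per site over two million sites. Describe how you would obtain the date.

Solution: Dating requires a root, which is unknown, and choosing it beforehand would make later estimates pay for a bad choice. It would act as the assumed spectrum or network count, with branch durations distorted to accommodate it. The ancestor could appear too old or too recent.

Root-to-tip rooting, used by TreeTime and rtt, runs this risk even under a correct clock, because regression overlooks shared ancestry. Use regression only to explore temporal signal. Multiply the branch lengths by two million to obtain substitutions, then fit root and dates together with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Either treedater or LSD with root search would also serve. Run a posterior predictive check before quoting the date and its interval.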